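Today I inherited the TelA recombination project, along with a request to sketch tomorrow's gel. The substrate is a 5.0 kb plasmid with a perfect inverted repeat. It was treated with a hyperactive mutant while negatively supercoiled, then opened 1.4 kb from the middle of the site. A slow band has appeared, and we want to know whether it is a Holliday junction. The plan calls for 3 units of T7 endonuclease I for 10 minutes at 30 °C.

The natural first move is to draw two opposing cuts and predict two-arm products of 5.0, 2.8 and 7.2 kb. That would probably miss my strongest bands. Even this gentle digest takes hyperactive TelA junctions mostly down to single arms, as if every strand were cleaved.

So I will draw the main bands at a = 1.4 kb and b = 3.6 kb, making the shorter one fainter. I will pencil in a + b, 2a and 2b as minor bands.

I should excise the slow species before digesting it, so that substrate cannot conceal the 5.0 kb product. One control lane gets that material without nuclease, since normal telomere resolution also releases these arm lengths. Another gets unreacted linear DNA with nuclease, in case the site itself is cut. With both clean, conversion to arms fits a real junction.

Arms cannot tell me the pairing orientation. For that I would try less enzyme and earlier samples, as breaking the central symmetry is unreliable. The cause is unproven and the evidence qualitative, so my sketched intensities are only approximate.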